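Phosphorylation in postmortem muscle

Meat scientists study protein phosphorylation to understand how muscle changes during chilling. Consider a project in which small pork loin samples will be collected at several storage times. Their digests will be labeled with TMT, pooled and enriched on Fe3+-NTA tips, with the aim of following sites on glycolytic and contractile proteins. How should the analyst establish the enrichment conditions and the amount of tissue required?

Multiplexed phosphosite data arise from two successive events: the resin captures part of the pooled sample, and the spectrometer compares channels within that part. Anything left uncaptured is lost from all channels together. Reporter ratios can thus look normal, and the eluate can be highly specific, despite poor recovery.

This matters because TMT-labeled phosphopeptides can pass through Fe3+-NTA and also tend to pass through TiO2. The tag probably weakens retention, although residual reagents or overloading could contribute. A recovery figure from unlabeled muscle is therefore an unsafe basis for sampling. The milder load below suits six-plex HeLa digests at 25 µg per channel on silica tips, so both the loss and the benefit need checking in muscle.

1. Digest expendable loin tissue. Label half with TMT, mock-label the other half, and desalt both.
2. Enrich a portion of each by the laboratory's existing method, at the total load planned for the real pool.
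3. Equilibrate fresh tips with 0.5% (v/v) acetic acid at pH 3.0, and apply equal portions in 0.5% acetic acid.
4. Wash these tips with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid. Elute with 200 mM ammonium dihydrogen phosphate, then desalt.
5. Save all flow-throughs and washes and enrich them again. For each condition, express the recaptured phosphopeptide signal as a fraction of the total from both rounds. Raw signals are unsuitable for comparison because labeling changes them.
6. Attribute additional loss in the tagged half to the label or its by-products. If both halves lose equally, examine buffer, handling and capacity.
7. Compare labeled standards introduced before and after enrichment to obtain absolute recovery, which accounts for peptides that bind in neither round.

Retain the existing buffer when it loses little labeled material, and select the milder load when it loses less with acceptable specificity. Finally, divide the required phosphopeptide amount by the labeled recovery, and collect enough tissue to supply that input.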